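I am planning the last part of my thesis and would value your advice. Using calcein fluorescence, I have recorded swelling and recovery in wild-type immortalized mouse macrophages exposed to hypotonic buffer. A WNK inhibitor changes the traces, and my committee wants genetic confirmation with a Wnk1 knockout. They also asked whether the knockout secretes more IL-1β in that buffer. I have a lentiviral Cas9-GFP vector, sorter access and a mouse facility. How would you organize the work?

Make the stable knockout in macrophages that already lack NLRP3, ASC or caspase-1, and answer the cytokine question separately with Cre-mediated deletion. Cloning your present line will probably return only wild types and heterozygotes. WNK1 limits the chloride and potassium loss that activates NLRP3, so cells without it are thought to undergo pyroptosis during expansion. Gentler cloning would not stop that, and a heterozygote keeps enough WNK1 to restrain the pathway.

For the volume experiments, request one of those deficient lines. Failing that, delete Nlrp3 in yours and show that IL-1β release after LPS plus nigericin has disappeared. Transduce with your vector carrying Wnk1 exon 1 guides, collect GFP-positive cells and plate them singly.

Grow 30–40 clones, which should give several nulls at a planning frequency of about 0.2. Your chance of at least one among n clones is 1 − (1 − p)^n, and you should replace p with your own frequency once you have it. Sequence the alleles and blot for WNK1, whose size calls for a gradient gel and a cold overnight transfer. Use control clones from the same deficient parent, and track LDH release, since dying cells swell and leak calcein.

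For IL-1β, immortalize macrophages from Wnk1 flox/flox mice carrying CreERT2. Grow all the cells you need before adding 4-hydroxytamoxifen for 48 hours, with the dose titrated by immunoblot. Prime and challenge them promptly, alongside equally treated controls. Primary macrophages from flox/flox LysM-Cre mice are another option. Expect primed nulls to respond more strongly to hypotonic buffer.

The cloning barrier rests on little evidence, and the deaths have not been watched directly. You can look for selection by sequencing an edited wild-type pool over successive passages to see whether disruptive alleles decline.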